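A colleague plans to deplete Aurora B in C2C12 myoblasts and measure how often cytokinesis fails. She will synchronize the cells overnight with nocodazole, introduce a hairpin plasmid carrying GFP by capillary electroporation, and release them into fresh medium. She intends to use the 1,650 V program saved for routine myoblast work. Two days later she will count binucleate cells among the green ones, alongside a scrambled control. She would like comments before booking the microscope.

The scrambled control is appropriate, but the saved program needs testing on arrested cells. Good survival in routine cultures does not guarantee good survival after nocodazole. In a line of mouse embryonic fibroblasts, most untreated cells tolerate a large plasmid at 300 V in a 4 mm cuvette, yet most die if they have been in the drug overnight. Dropping to 250 V keeps most of them alive. Findings vary from lab to lab, and myoblasts in a capillary may behave differently. If they are similarly affected, she would be scoring a small remnant of her culture.

Cuvette voltages do not transfer to a capillary, so she should try the same proportional reduction. About 83% of 1,650 V is 1,370 V.

1. She should arrest one culture on her intended schedule, then combine the floating cells with those detached from the dish. Discarding the medium would throw away many mitotic cells.
2. She should wash the pool and split it into three portions containing equal numbers of live cells.
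3. Each portion should receive the same amount of one clean preparation of the scrambled plasmid, so that depletion does not influence survival.
4. One portion should go unpulsed, one should receive 1,650 V, and one should receive 1,370 V. Buffer, tip size, pulse width and pulse number should match.
5. After a day in identical medium, she should count total live cells and live green cells in each portion.

Dividing each total by the unpulsed total shows survival beyond any losses from the drug and handling. The absolute green count shows how much material she will have to score, taking account of both death and delivery.

I recommend booking the microscope for after this pilot. She should use 1,370 V for both hairpins if it gives more live green cells, and otherwise keep her saved program.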